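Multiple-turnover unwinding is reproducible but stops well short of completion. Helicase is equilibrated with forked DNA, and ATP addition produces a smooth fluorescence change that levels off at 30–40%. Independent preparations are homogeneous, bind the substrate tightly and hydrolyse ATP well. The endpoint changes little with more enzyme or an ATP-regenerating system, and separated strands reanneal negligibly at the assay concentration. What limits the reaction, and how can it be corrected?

With the usual causes largely excluded, suspect the order of addition first. Equilibrating helicase with DNA before ATP can give clean traces with only about half the attainable amplitude. Preincubate the enzyme with ATP and magnesium for five minutes at assay temperature, then start with DNA. Run your usual order alongside, matching times and final concentrations. ATP may reorganise or stabilise even a homogeneous enzyme, or prevent unproductive binding, though yours may not respond. If the plateau rises, confirm that an ATPase-dead mutant shows no gain and adopt that order, remembering that rates now include DNA binding.

If both orders agree, the helicase may be staying bound to released strands or annealing them, which a protein-free control misses. Annealing is the better bet, because simple sequestration should yield to excess enzyme. For either, add a 10 to 20-fold excess of a short unlabelled oligonucleotide complementary to the duplex region of one strand, together with the ATP so that it cannot compete during loading. Too much will also trap enzyme.

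To separate the remaining possibilities, take reactions at the plateau and add trap, fresh enzyme or fresh fork, and run one sample on a native gel after stopping with SDS, EDTA and proteinase K.

- If trap restarts unwinding, the products are responsible. Confirm annealing by mixing the separated strands with helicase. Keep the trap in the assay, or titrate SSB or RPA, bearing in mind that too much blocks the loading tail.

- If only fresh enzyme restarts it, the protein is probably losing activity. Try BSA or a lower temperature.

- If fresh fork is again unwound to 30–40% while the other additions do nothing, the enzyme is still active and much of the substrate is probably refractory, through truncated tails or misannealing. Anneal purified strands by slow cooling and gel purify the fork, which also removes competing free strands.

- If the gel shows nearly complete unwinding, the fluorescence calibration is wrong. Bound protein can alter dye emission, so define 100% using the free labelled strand with the same protein, ATP and trap.

If the plateau survives all of this, test longer tails, a shorter duplex or lower salt, and compare initial rates while reporting the amplitude separately, with its mixing order.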